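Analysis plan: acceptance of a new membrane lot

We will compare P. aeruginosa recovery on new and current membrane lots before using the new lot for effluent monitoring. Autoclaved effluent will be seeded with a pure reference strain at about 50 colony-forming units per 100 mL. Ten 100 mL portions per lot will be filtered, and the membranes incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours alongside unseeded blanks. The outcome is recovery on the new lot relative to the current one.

Count all colonies directly on the membranes and compare the lots without an added confirmation step.

Confirmation matters when effluent carries its living background flora. Other organisms can then form convincingly coloured colonies on a membrane despite being unable to grow on the agar itself, and restreaking on the same medium removes roughly a quarter of presumptives with little loss of P. aeruginosa. Here the effluent is autoclaved and receives one known strain. There are no competing organisms to remove, so restreaking would cost a day without improving the comparison. Colonies will be counted whatever their shade, since colour is not needed to distinguish species.

For each lot, we will report the mean count and standard deviation. Relative recovery will be calculated as 100 × the mean count on the new lot divided by the mean count on the current lot. It will be reported with a 95% confidence interval and judged against the laboratory's existing acceptance limit. As usual, growth on an unseeded blank will invalidate the run.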